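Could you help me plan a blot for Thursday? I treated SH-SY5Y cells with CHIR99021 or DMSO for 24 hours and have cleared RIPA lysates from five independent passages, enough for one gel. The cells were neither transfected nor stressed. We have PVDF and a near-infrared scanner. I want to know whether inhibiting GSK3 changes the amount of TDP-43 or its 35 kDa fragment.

Probe your one membrane with Abcam ab57105 at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary. The popular Proteintech 10782-2-AP can show full-length protein yet miss the basal fragment despite its overlapping immunogen, concealing a fall of more than half. Quantify each band from unsaturated data against your loading control, relative to DMSO.

Evidence for this preference is limited and other labs' results are mixed, so first test spare untreated cells to confirm that the fragment would remain measurable after such a fall.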